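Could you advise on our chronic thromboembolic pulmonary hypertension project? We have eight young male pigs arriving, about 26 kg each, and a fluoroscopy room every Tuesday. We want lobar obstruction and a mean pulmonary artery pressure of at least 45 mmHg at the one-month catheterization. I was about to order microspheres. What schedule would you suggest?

Skip the microspheres, which settle too far downstream. Long silk suture plugs large arteries durably without beads, clot or drugs. Each Tuesday, flush 15–30 sterile size 0 strands, each 15 cm long, individually with saline. Shorter pieces won't substitute. Embolize the left lung in week one, the right beyond its cranial lobe branch in week two, and the left in week three. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or sooner for faltering circulation or complete occlusion. Expect roughly 50 mmhg four weeks later. Evidence is thin and deaths occur, so pilot it with angiography.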